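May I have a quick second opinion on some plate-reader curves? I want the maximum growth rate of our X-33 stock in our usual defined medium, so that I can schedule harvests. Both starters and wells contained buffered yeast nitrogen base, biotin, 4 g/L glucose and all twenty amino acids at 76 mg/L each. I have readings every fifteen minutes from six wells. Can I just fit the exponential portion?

Your amino acid mix supplied histidine to both starters and wells. Without it, X-33 grows slowly because its His4 is defective (C557G), and a fit could understate its maximum. Here, 4 g/L glucose yields about 2 g/L of cells, needing 20–30 mg/L histidine, so 76 mg/L is ample.

Go ahead and fit ln(blank-corrected OD) against time over each well's exponential stretch, then average the slopes. Report the result as X-33 in this medium. A wild-type reference would require Y-11430 (CBS7435), since X-33 inherited over 70 other mutations from GS115.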